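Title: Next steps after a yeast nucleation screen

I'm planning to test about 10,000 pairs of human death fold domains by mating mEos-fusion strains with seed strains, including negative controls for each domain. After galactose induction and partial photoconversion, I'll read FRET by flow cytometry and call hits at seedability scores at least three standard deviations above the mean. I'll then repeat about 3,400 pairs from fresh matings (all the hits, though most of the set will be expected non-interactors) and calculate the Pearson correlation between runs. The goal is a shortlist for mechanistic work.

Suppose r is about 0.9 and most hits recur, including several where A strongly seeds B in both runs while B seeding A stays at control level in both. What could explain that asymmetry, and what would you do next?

The likeliest explanation is directional nucleation, and I would shortlist those pairs. A's assemblies may template B without B offering a suitable surface for A. Alternatively, B's seed construct may assemble poorly, or A's reporter may not be supersaturated or may already be polymerized.

Many negatives and a few high scores can inflate r, but your shortlist rests on individual hits recurring in fresh matings, with the same direction twice, so that doesn't undermine it.

Next, use your existing matrix to see whether B seeds anything and whether anything seeds A. Compare both directions across expression levels, then mutate the predicted interfaces and test seeding with purified proteins.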